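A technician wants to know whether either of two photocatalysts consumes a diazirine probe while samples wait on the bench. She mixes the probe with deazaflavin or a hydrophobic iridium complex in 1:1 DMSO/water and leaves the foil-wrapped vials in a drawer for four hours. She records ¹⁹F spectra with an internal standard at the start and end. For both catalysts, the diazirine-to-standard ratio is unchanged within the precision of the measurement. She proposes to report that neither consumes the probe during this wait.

**Question 1. When does this solvent distort a comparison involving deazaflavin?**

It does so when the samples are illuminated. Excited deazaflavin oxidises DMSO to dimethyl sulfone and breaks down more quickly, so an activity test in a DMSO-rich mixture makes it look poorer than it is. Such a test belongs in aqueous buffer, with only the DMSO brought in by the stocks.

**Question 2. Does the technician need to change her solvent for that reason?**

She does not. Her vials were wrapped in foil and shut in a drawer, so there was no excited catalyst to attack the DMSO. She is asking about storage in this particular mixture, and a shared solvent that dissolves both catalysts is a sensible way to find out.

**Question 3. How should she calculate and report the outcome?**

She should use the usual expression for percentage loss, 100 × (1 − R/R₀), where R₀ is the starting diazirine-to-standard ratio and R is the final one. Since they agree, her proposed statement stands. Neither catalyst detectably consumes the probe over four hours in the dark in this solvent.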